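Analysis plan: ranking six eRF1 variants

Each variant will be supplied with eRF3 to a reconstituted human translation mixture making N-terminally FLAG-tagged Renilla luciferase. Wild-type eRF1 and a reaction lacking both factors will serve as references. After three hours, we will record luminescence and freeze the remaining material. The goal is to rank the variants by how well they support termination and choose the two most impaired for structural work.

Luminescence after hours of translation can be almost the same with or without termination factors, apparently because ribosomes eventually read through the stop and make a longer, active enzyme. A ranking based on light could therefore place a dead variant beside wild type. Product length will be the primary outcome.

1. We will count codons from the reporter's stop to the next in-frame stop and to the transcript end, multiply by 0.11 kDa, and select a gel that resolves those additions.
2. All samples will be blotted for FLAG, with an added reaction lacking eEF2 to represent failed synthesis.
3. Upper bands will count as extended only if they persist after RNase A, which removes shifts due to attached tRNA.
4. Variants will be ranked by extended signal divided by total product signal across the lane, averaged over independent reactions. Higher fractions indicate poorer termination. Even the factor-free reference may contain some normally sized protein.

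This behavior is not consistent between laboratories, so we will confirm that our two references differ on the blot before ranking anything.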